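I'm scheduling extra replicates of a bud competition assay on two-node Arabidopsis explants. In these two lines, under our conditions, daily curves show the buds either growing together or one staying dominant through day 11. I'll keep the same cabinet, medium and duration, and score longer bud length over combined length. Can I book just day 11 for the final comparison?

Judging a process by its end can miss a difference that has since closed. In this assay, that happens when a dominant branch stops and the suppressed bud catches up, giving a low index despite strong competition. It takes a handover between buds before the scoring day.

Your curves cover these lines, these conditions and the whole period, and contain no handover. Final lengths therefore reflect how the buds competed. Book day 11, score both lines together, and compare the index among explants whose buds have grown out, whether one or both. Report the percentage that grew separately.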